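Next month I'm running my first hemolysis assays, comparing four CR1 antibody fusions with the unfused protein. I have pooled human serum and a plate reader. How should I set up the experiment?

Run both pathways, using antibody-sensitized sheep erythrocytes in gelatin veronal buffer with calcium and magnesium for the classical, and rabbit erythrocytes in gelatin veronal buffer with 5 to 10 mM Mg-EGTA for the alternative. Your serum must be complement preserved, so keep single-use aliquots at −80 °C and thaw them just before use.

First titrate the serum and choose a concentration giving about 70 to 80% lysis, typically 0.5 to 2% for classical and 5 to 15% for alternative. Then prepare ten threefold dilutions of each protein from about 1 µM, in duplicate, with the unfused protein on every plate. Fusions carrying two CR1(1-10) units can be roughly ten times as potent per molecule as the monomer in the alternative pathway, probably by binding neighboring C3b molecules, but only about twice as potent in the classical. Check that your first run captures both plateaus, and extend the series if needed.

Wash the cells until the supernatant is clear. In round-bottom plates, combine 50 µL each of inhibitor, diluted serum and cells (about 1 × 10⁸/mL), adding cells last. Incubate at 37 °C for 30 to 60 minutes, stop with 50 µL cold 40 mM EDTA buffer, and spin. Read 100 µL of supernatant in a flat-bottom plate at 412 nm, checking that complete lysis is within the reader's linear range.

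Include cells in buffer, water lysis, uninhibited serum, serum with EDTA, and the parent antibody. Subtract the EDTA background, normalize to uninhibited serum, and fit four-parameter curves from three separate days. Compare IC50s per molecule and per CR1 unit, separately for each pathway. Order cells to arrive shortly beforehand, and retitrate serum with each batch.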